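In DLD-1 colorectal cancer cells treated in delipidated (lipid-stripped) serum, just 100 nM PF-543 raises the surface calreticulin induced by the cell-death drugs ABT-263 and AZD-5991 by roughly 40%. PF-543 inhibits sphingosine kinase 1 (SphK1) at nanomolar doses and also SphK2 at micromolar doses, so this effect probably needs only SphK1 inhibition. Testing only micromolar doses in ordinary serum, then concluding that both isoforms must be inhibited, would miss it.

In ordinary serum, enhancement keeps growing across micromolar doses, but whether 100 nM is too little there isn't established. If serum does interfere, one possible explanation is that it supplies the enzymes' product, sphingosine-1-phosphate (S1P), masking the inhibition. Alternatively, delipidation could free up drug or sensitize cells by removing other lipids.

Before assigning an isoform, test the selective dose in both sera:

1. Plate cells in complete medium for 24 hours. Rinse, then switch to 5% ordinary or 5% delipidated fetal bovine serum from the same lot.
2. Choose stimulus doses that give a similar, submaximal signal in both media. A workable starting point in delipidated serum is 0.25 µM ABT-263 plus 0.125 µM AZD-5991.
3. Treat for 20–24 hours with vehicle, 100 nM PF-543, or 5 µM PF-543 as a nonselective positive control, each with and without the stimulus.
4. Measure surface calreticulin by flow cytometry. Within each medium, divide the signal with stimulus plus inhibitor by the signal with stimulus alone.

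If 100 nM works in ordinary serum, keep that serum. If it works only after delipidation, use delipidated serum. To learn why, add back albumin-bound S1P at the concentration measured in your ordinary medium, alongside an albumin-only control. Losing the enhancement with S1P but not with albumin alone supports masking, while no loss points to drug binding or other lipids. If 100 nM works in neither serum, check the positive control and verify SphK1 inhibition before considering SphK2 or off-target effects.

To confirm the target, knock down each isoform. Losing the true target should mimic the inhibitor and leave it little further effect. SphK1 overexpression weakens the nanomolar effect in DLD-1 cells, but it also lowers drug-induced calreticulin without inhibitor, so it cannot identify the target.

The nanomolar effect isn't established for other cell lines, stimuli or media, so include the 100 nM comparison there. Test separately before relying on that dose in plasma or animals.

Micromolar PF-543 in ordinary serum is fine if you only want to know whether the drug enhances the response. If you need to name the isoform and have only a micromolar result, leave it unassigned and run 100 nM in both sera.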